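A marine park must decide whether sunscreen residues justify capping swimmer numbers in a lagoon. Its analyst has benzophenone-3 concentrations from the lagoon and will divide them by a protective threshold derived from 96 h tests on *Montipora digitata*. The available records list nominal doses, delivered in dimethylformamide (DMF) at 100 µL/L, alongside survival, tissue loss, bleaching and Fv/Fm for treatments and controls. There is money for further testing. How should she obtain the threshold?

Derive the threshold from a test dosed with solvent-free saturated seawater, with concentrations confirmed by analysis. The reason follows from how each observation arises.

A spiked fragment's response can be written as B + C + S + I, where B is background change, C is the chemical's effect, S is the solvent's effect and I is their interaction. The solvent control gives B + S. Subtraction leaves C + I, whereas the park needs C.

People dismiss I when S appears to be zero, but S depends on what is observed. Over 96 h, this coral can eject its mesenterial filaments, or digestive threads, below 100 µL/L DMF. The four recorded endpoints can show no effect at fifteen times that level. These records therefore cannot establish that the animals were unstressed. Whether DMF changes another chemical's toxicity is unknown, but omitting it removes both S and I. The procedure follows.

1. Seawater must do the dissolving, so stir it with excess chemical in glass for at least 48 h at test temperature.
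2. Particles would add uncontrolled exposure, so allow at least an hour of settling and withdraw the central 80% with a glass pipette.
3. Saturation sets the ceiling, so dilute downwards with seawater. Use a pilot, since bleaching may begin far below lethal levels.
4. Estimating B and C requires replication, so house six fragments separately per group, including seawater controls. Confirm that bleaching is detectable with 38 µg/L copper.
5. Exposure drifts, so renew at 48 h and analyse fresh and aged water. Renew more often if losses exceed 20%.
6. Calculate recovery as 100 × measured/nominal, and use mean measured values outside 80–120%. Benzophenone-3 may reach only about half of nominal.
7. Divide the lower of the bleaching EC50 and LC50 by the applicable assessment factor.

If DMF must remain, hold it near 6 µL/L or less and check S directly by scoring filament ejection in both controls. Evidence from a single clone establishes no safe dose.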